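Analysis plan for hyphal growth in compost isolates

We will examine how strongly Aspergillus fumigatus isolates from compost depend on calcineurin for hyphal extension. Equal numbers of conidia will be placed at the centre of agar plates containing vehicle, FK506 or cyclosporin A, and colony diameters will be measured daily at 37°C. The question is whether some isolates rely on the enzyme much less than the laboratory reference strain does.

Isolates that respond weakly to both inhibitors will be labelled drug-tolerant, with their dependence left open. The reason comes from Cryptococcus gattii, in which a tolerant strain is more impaired on agar at 37°C by calcineurin deletion than by FK506 or, less evidently, cyclosporin A. Its mutants also grow better than sensitive strains' mutants on agar, but not in shaken liquid. We do not know whether either pattern extends to these moulds, so we will test for both.

For each tolerant isolate and a sensitive reference, we will make two independent deletions of the catalytic subunit gene, cnaA. The main outcomes will be mutant-to-parent ratios for radial growth rate on agar and for dry biomass in triplicate shaken cultures. Biomass replaces optical density because hyphae clump. Each mutant and each format will be reported separately.

The ratio of treated to untreated parent will be shown beside these, to reveal any shortfall in the drug effect. We will describe an isolate as generally less dependent only if both its mutants retain more relative growth than the reference mutants in both formats.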